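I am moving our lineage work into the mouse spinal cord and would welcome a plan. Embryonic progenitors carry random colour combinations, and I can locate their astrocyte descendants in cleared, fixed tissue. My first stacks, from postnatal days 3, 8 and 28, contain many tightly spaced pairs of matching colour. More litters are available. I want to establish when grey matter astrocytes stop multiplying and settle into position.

Measure division and separation independently, because the number of close pairs depends on both. In mouse cortex, they slow together, leaving about 20% of labelled astrocytes in sister doublets at days 4, 7 and 21, even as division almost ends. Counting doublets as new divisions could therefore put your endpoint much too late.

1. Assign sisters using rare colours and proximity. Start with combinations below 2% frequency and distances below 600 µm, then recalibrate the distance from the spread of your rarest labels.
2. Measure mean nuclear diameter, which is about 6 µm in cortex. Call sisters doublets when their three-dimensional distance is smaller. Calculate 100 × cells in doublets / labelled astrocytes scored for every animal. Include an age after division ends to expose any lasting fraction.
3. Give EdU either 24 or 48 hours before fixation at both days 3 and 8, and measure distances between EdU-positive sisters. Wider spacing after the longer delay indicates movement. Narrower spacing in older pups at the same delay suggests slowing.
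4. Stain every age for Ki67, scoring both doublets and the whole labelled population. A negative doublet is probably not cycling, although that does not tell you when it formed.
5. Map doublets against EdU-positive pairs. Their distributions should agree if doublets are recent. In cortex, expect doublets at all depths but EdU-positive pairs mainly in upper layers. For cord, compare dorsoventral position and depth from the surface.

Date the end of proliferation from EdU or Ki67, adding intermediate ages if needed. Use the spacing comparisons to judge settling, and present doublets as a feature of arrangement.

The cortical percentage rests on limited evidence and varies with the cutoff, while stalling is inferred from fixed samples. These checks will show whether spinal astrocytes behave similarly.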